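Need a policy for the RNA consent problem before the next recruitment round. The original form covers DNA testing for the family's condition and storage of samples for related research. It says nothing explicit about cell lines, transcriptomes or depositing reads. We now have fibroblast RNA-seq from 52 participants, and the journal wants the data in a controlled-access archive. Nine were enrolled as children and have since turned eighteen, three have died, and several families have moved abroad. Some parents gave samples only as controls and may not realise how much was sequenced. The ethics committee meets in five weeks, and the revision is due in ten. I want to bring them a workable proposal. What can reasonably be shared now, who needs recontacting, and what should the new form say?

I'd deposit no reads until the committee rules. The sequencing is arguably related research, but external sharing is harder to justify. For now, share methods, code and non-identifying aggregate results.

I'd propose the following, subject to local law:

1. Recontact living adults and parents of current minors for explicit deposition consent, including families abroad.
2. Prioritise the nine new adults, who should consent for themselves, and the parental controls, who need to hear what was sequenced.
3. For the three who died, approach next of kin through their clinician, respecting any recorded wishes.
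4. Request a waiver for anyone untraceable after two or three documented attempts. Exclude refusals, and withhold nonresponders unless the waiver covers them.
5. Use an archive such as EGA, with an access committee and use limited to related conditions. Have your data protection officer check international transfers.

The new form should cover cell lines, genome and RNA sequencing, archiving, international and commercial access, reidentification risk, return of findings and limits on withdrawal. Add recontact at eighteen, use after death and a separate form for relatives.

Ask the chair now for expedited approval of the recontact letter, or you'll have only five weeks for replies. Also ask the editor to accept partial deposition, with the restrictions explained in the data availability statement.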